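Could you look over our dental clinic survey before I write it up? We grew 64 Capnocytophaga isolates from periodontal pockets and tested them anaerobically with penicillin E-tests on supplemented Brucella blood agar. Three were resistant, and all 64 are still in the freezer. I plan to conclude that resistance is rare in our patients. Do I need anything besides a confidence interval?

Yes, you need to retest the 61 isolates that looked susceptible. Strips tend to understate penicillin minimum inhibitory concentrations in Capnocytophaga, and a confidence interval does not cover that bias. You could be missing half the resistance or more. That size is poorly established, so measure it in your own collection instead of multiplying your count.

1. Thaw all 64, so that the three resistant isolates are confirmed too.
2. Set up reference agar dilution, with doubling penicillin concentrations spanning your breakpoint in Brucella agar containing 5% sheep blood, hemin and vitamin K.
3. Spot about 100,000 colony-forming units per isolate, alongside reference strains. Read after 48 hours anaerobically, extending only if drug-free controls grow poorly.
4. Apply one breakpoint to both methods. Divide the false-susceptible strip results by the number resistant by agar dilution, aiming for at most 3%.
5. Base your conclusion on the agar dilution rate.

If retesting is impossible, report three of 64 by strip, adding that susceptible results were unconfirmed and the true frequency may be substantially higher.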